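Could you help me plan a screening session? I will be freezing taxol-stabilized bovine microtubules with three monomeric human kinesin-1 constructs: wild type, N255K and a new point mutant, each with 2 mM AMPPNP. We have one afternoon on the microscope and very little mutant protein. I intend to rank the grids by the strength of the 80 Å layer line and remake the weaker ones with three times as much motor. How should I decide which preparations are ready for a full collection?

Save your protein until you have looked at the motor density directly. The 80 Å line depends on how regularly the heads sit as well as how many are bound. N255K gives a weaker line than wild type while looking similarly decorated in summed images, probably because its heads move or adopt varied orientations. That likeness has only been judged by eye, and only for N255K, so your new mutant needs its own check.

1. Image both mutants, wild type and bare microtubules under similar conditions.
2. Leave out visibly disrupted microtubules, which you should expect with N255K. Cut the rest into segments and align them.
3. Sum the same number of segments for each specimen, and compare the density outside the microtubule wall. This is the comparison that should drive your decision. The bare sum shows what no motor looks like, and wild type shows good coverage. Bear in mind that mobile heads can dim a sum too.
4. Spin each motor with and without microtubules, using your sample buffer and AMPPNP. It binds if it pellets with microtubules and stays in the supernatant without them. This tells you about binding in solution, whereas coverage on the grid may differ because evaporation concentrates the buffer.

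If a mutant shows little density, look at its pelleting result before giving up on it. When it binds in the tube, work on grid preparation. You could dilute about 5- to 10-fold into water just before freezing, holding AMPPNP at 2 mM, although the support for that trick is anecdotal.

If a mutant shows nearly as much density as wild type, don't remake it because of a faint line. Take it forward, look into disorder in the heads or lattice, and plan for limited resolution.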